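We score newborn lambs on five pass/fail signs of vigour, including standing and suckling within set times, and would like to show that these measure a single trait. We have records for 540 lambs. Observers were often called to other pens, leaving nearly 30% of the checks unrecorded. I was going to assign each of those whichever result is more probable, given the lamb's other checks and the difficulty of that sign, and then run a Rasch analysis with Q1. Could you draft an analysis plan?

The most important change is to leave unrecorded checks unassigned. Among lambs with a 70% chance of standing, some still fail, yet your rule would pass them all. Q1 notices the resulting departures from expected pass counts within score groups, and a new fit cannot smooth them away. With gaps as common as yours, expect a correct model to be rejected most of the time, even if observers were called away entirely by chance.

1. Base the main analysis on every check actually witnessed, using marginal maximum likelihood. Derive the scalability coefficient H from the two-by-two table for each pair of signs. Having fewer observations costs reliability, and Q1 remains somewhat too ready to reject.

2. Produce a filled dataset only if something requires it. With estimated vigour θ and sign difficulty δ, randomly award a pass with probability p = 1/(1 + exp(δ − θ)). Fill records only for lambs with at least three witnessed checks, and preserve the other records unchanged. Quote difficulties from step 1, since random filling can still alter their spacing.

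3. Test fit again in lambs with all five checks. There may be few, so a pass is weak reassurance. Their estimates could also flatter the flock, because slow lambs may be the ones observers had to abandon. The records alone cannot settle that.

4. Before discarding any sign, simulate many flocks from your fitted model. Mask checks at your actual rates, first at random and then more heavily in weak lambs. Put each flock through the full procedure, comparing Q1 rejection rate, H, reliability, latent variance and difficulty spread with the unmasked results.

These expectations come from limited work on short questionnaires, so step 4 is your check that they hold here. If this much loss is related to vigour, expect some indices to stay inaccurate whichever of these approaches you take.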